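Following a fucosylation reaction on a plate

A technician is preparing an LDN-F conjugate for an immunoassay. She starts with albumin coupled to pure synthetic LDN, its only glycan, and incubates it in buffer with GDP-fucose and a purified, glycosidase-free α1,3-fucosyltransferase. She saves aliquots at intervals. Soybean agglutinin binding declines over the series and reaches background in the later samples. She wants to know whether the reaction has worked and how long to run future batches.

Loss of lectin binding can mislead when some antennae lack GalNAc. In a living plant, a fucosyltransferase might act on GlcNAc that was never extended, or GalNAc might be removed later. The resulting fucosylated terminal GlcNAc escapes the lectin just as LDN-F does, and mass spectra are needed to estimate their proportions.

Here every glycan begins as complete LDN, and nothing in the tube can remove GalNAc. The falling signal can therefore be read in the usual way, as formation of LDN-F. An ordinary time course answers her question.

1. Stop all aliquots in the same way, so that the reaction does not continue during storage. Include a mixture incubated without GDP-fucose to show that incubation alone leaves binding intact.
2. Coat replicate wells with equal amounts of conjugate from each aliquot. Use unconjugated albumin for the background, and add a dilution series of starting conjugate to confirm that the assay is not saturated.
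3. Block with a carbohydrate-free blocker, incubate with biotinylated soybean agglutinin, and wash. Add streptavidin-peroxidase, wash again, and develop every well for the same time.
4. Subtract the background from all readings. Divide each corrected reading by the corrected time-zero reading to obtain the fraction of binding that remains.
5. Plot that fraction against time. Confirm that the mixture without GDP-fucose stays near its starting value, and choose the earliest time at which the reaction reaches background and stays there.
6. Run future batches for that time with a modest margin, then purify the conjugate away from enzyme and nucleotides.

She can report that the conjugate has been fucosylated to LDN-F, with no lectin-detectable LDN remaining. As in any lectin assay, binding is not strictly proportional to the number of sites, so the curve supplies an endpoint without an exact percentage yield. No search for products lacking GalNAc is needed.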